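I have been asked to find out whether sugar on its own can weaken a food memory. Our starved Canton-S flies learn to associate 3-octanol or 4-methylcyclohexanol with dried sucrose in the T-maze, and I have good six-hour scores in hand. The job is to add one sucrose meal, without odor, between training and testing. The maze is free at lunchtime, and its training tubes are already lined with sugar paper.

Each score comes from flies acting on what an odor predicts, and whether a later taste of sucrose changes that depends on where they meet it. Reusing the maze tubes is tempting, but sugar there leaves learned approach intact, so I would get a misleading negative.

I need vials like their starvation housing, with 1% agar, dried sucrose paper and no added odor. Even a novel odor protects the memory. This isn't about escaping the training context, since vials also work for vial-trained flies.

Three hours after training, I'll tip one group into sucrose vials for five minutes, with controls on plain paper alongside. Both return to sugar-free agar until the six-hour test. I'll score (rewarded-odor flies − other flies)/total and average reciprocal sets, for at least ten replicates per condition. Controls must still remember. To rule out satiety, I'll add a group given five minutes of ordinary food, which should score normally.

The evidence comes from one laboratory, and nobody knows why vials matter, so I'd check any substitute container against them. I'll call a drop reduced expression, since the memory may persist.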